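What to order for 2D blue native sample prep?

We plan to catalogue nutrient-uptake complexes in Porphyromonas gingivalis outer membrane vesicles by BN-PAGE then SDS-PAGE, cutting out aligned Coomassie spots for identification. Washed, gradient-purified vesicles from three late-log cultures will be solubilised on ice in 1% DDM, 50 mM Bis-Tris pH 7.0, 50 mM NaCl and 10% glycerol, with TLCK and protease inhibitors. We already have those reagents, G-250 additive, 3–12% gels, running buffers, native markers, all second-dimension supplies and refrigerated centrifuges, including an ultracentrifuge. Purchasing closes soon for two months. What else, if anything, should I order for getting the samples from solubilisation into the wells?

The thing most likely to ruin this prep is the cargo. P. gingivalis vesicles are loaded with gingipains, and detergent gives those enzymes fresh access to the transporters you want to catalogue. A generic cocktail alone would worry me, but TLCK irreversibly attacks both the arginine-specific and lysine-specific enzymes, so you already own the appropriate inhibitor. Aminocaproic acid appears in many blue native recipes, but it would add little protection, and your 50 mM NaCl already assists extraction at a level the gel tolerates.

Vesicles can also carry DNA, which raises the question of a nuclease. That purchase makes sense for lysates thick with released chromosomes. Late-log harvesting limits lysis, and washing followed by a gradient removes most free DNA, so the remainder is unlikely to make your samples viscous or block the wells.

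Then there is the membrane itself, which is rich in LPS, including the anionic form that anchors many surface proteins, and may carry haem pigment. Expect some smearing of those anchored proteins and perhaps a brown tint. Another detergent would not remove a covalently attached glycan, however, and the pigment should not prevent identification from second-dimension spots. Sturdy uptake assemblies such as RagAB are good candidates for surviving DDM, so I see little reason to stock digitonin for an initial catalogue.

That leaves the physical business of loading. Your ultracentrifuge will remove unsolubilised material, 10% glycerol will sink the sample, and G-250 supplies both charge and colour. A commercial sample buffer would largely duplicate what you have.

What does that spin leave behind, though? Any lipid the DDM has dissolved stays with your proteins and enters the well. Whether it spoils the gel can't be predicted from the recipe, but experimental work with such vesicles, so far in one species, shows that clarified extracts can smear enough to hide even abundant complexes. Washing the extract helps, with lipid the suspected cause.

I would order 100 kDa regenerated cellulose centrifugal ultrafilters, since tighter ones concentrate DDM micelles. Dilute the cleared extract about tenfold in cold sample buffer with 0.5% DDM and fresh TLCK, concentrate it back, and only then add G-250. Run untreated extract alongside the first time to see whether your vesicles need the wash.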